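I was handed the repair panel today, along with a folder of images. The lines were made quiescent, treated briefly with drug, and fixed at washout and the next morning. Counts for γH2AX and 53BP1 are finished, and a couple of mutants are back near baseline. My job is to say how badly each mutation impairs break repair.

What have we actually measured? Both counts reflect the same signaling, and if one mutant stops marking its remaining breaks, I could call the worst line mild. I don't know how common that is, so I must check ours.

I'm tempted to dismiss neutral comets as insensitive, but they measure broken DNA. I'll pilot a dose giving clear, unsaturated tails, then run every line three independent times, particularly those near baseline, with matched staining. My ranking will use mean tail moment at 24 hours, treated minus vehicle. Until then, I'll write only "foci cleared."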